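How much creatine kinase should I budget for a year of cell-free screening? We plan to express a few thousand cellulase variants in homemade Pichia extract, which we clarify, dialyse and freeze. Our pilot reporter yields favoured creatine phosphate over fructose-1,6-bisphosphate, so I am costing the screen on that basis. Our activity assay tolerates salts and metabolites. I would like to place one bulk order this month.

You may not need any, so hold the order. Your pilot only identified the better fuel for dialysed extract. Fructose-1,6-bisphosphate (FBP) regenerates ATP through the extract's own glycolysis, which probably lost essential small molecules during dialysis. The creatine system is self-contained. Skip desalting, and FBP can deliver roughly double the protein that creatine phosphate does in Pichia, although that figure is too lightly supported to budget on untested.

Make a new batch and leave half undialysed. Run each fuel at 20 mM in each half, with 35% extract, a single reporter and blanks lacking template. Spiking your frozen stock with NAD and phosphate is unlikely to save you this work, since add-back does not seem to restore FBP's lead. Extra NAD can even depress output from crude extract.

Tune the fuels separately. For FBP, start near 40 mM, with 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates and 0.1 mM amino acids. Buy kinase in bulk only if creatine phosphate still wins across independent batches.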